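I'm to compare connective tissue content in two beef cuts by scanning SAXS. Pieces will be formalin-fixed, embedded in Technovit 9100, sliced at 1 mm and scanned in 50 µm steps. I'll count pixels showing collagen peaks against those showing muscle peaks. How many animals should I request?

That depends on the variation in my counts, which assume that native order outlasts processing. Chemical preparation can alter one component consistently while sparing another. In Alzheimer's model mice, paraformaldehyde and formic acid can leave one plaque peptide undetectable while another stains normally, possibly through weak fixation.

I'd have guessed collagen was safe, but neither toughness nor behaviour in ethanol predicts this. On limited evidence, Technovit can erase collagen's peaks, for unknown reasons, while both muscle peaks survive at about 1.4 times native q. Both cuts could score zero, however many animals I used.

So I'll pilot unprocessed, pre-embedding and embedded pieces, starting the embedded muscle fits at 0.25 and 0.43 nm⁻¹. Unless summed meridional profiles show collagen in resin, I'll switch to formalin alone and estimate animal numbers from those scans.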